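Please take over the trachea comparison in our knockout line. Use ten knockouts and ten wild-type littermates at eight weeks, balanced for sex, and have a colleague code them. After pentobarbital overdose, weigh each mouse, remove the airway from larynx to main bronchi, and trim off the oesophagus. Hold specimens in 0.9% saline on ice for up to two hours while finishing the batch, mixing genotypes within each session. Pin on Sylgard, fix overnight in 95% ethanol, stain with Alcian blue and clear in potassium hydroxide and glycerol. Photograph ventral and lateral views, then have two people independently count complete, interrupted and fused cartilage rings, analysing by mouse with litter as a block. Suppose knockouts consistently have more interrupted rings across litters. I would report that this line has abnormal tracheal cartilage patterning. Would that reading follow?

The first thing to weigh is whether preparation could put gaps into normal rings. Two hours in cold saline may harm the epithelium, but Alcian blue binds sulfated glycosaminoglycans held within a dense collagen network. Losing enough of that matrix to erase a segment should take far longer at ice temperature. Mixing genotypes within sessions also keeps holding time from tracking genotype.

Reagent access looks comfortable too. The tracheal wall is roughly a few tenths of a millimetre thick and is exposed on both sides, so ethanol should penetrate within minutes to an hour, against an overnight fixation. Dye has a similarly short path. Excessive clearing or careless trimming can damage specimens, but coded handling makes it unlikely that these would repeatedly single out knockouts. Ethanol shrinkage changes dimensions much more readily than ring continuity.

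Normal anatomy deserves a thought, since the rings are open dorsally and wild-type mice have some irregular ones. Your ventral and lateral views examine the regions where cartilage should be continuous, and littermates supply the background frequency. Some mineralization is possible at eight weeks, but it would not ordinarily remove the whole stained outline of a ring. Smaller knockouts might have finer rings, yet these should remain easily resolvable, and you will have body weights to put that in context. With roughly fifteen rings per animal, you are also right to treat the mouse as the unit of analysis.

The remaining issue is the scope of the claim. An adult preparation cannot distinguish rings that formed incorrectly from rings that changed later, or identify the tissue in which the gene acts. Your wording describes the arrangement of cartilage in this line and does not require either answer.

I would go ahead as planned. If knockouts consistently have more interrupted rings across litters, I am fairly confident that abnormal tracheal cartilage patterning is a sound description, and the risk that this preparation would create such a difference between genotypes appears low.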